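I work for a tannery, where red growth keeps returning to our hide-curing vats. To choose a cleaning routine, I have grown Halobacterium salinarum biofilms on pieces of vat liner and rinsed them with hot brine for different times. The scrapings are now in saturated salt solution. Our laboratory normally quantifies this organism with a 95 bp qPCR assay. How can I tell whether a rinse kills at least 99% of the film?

The usual approach is to add propidium monoazide (PMA) to the sample and run your existing assay, but that could make a completely dead film fail your target. PMA blocks DNA in damaged cells poorly in brine, and their protein S-layer probably hinders access. Adding water instead may burst survivors and flatter the rinse.

You need both EDTA treatment and a product of about 580 bp. Expect the pair to delay dead-cell amplification by more than ten cycles. Skipping EDTA leaves about six, and keeping your short assay leaves about three. Neither can demonstrate 99% killing.

1. Include unrinsed film and film killed at 70°C for ten minutes.
2. Spin down the scrapings and gently disperse them in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. The sugar supports the cells, but go no lower in salt.
3. Bring EDTA to 20 mM, since biofilms need more than the usual 5 mM. After ten minutes, look for spheres in the unrinsed control. Increase EDTA if rods remain.
4. Make two 0.25 ml portions and add 100 µM PMA to one. Hold both in the dark for ten minutes, mixing occasionally.
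5. Put them in a 24-well plate on ice inside a foil-lined box. Shake gently for 40 minutes, 0.5 cm from 470 nm LEDs, adjusting exposure using your controls.
6. Transfer 5 µl into 45 µl water, vortex for a minute, and run 1 µl in a 10 µl reaction.
7. Subtract the dye-free Ct from the PMA Ct to get ΔCt. Estimate the intact fraction as 2^−(ΔCt − live ΔCt).

Your goal corresponds to about 6.6 cycles beyond the live control. That control should be near zero, and the killed one at least ten. Calibrate with known mixtures, including 90, 99 and 99.9% killed cells.

This procedure rests on a single strain, so revalidate it for wild vat organisms. Also plate and stain aliquots taken before step 2, because EDTA may injure stressed survivors, while dead cells with sealed membranes count as living.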